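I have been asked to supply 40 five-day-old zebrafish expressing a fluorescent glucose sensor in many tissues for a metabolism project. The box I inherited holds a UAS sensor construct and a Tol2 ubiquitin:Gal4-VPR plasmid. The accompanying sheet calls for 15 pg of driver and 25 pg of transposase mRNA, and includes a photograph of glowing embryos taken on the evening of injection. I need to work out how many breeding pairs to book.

What catches my eye is Gal4-VPR under a ubiquitous promoter, together with transposase. Integration will keep the protein widely expressed for days, and at this dose I should expect almost every larva to die. The photograph cannot reassure me, because Gal4-VPR and QF-VPR light up reporters similarly in the first hours. They differ in later survival, with most embryos tolerating QF-VPR. Since both carry VPR, suspicion falls on Gal4's DNA-binding domain, although the mechanism is unknown.

My egg requirement is 40 divided by the fraction of injected embryos that become healthy, sensor-positive larvae. With that fraction near zero, extra pairs will not help, and any survivors would probably express little driver.

I will therefore move the sensor under QUAS and drive it with QF-VPR. Thresholds need measuring here, so I will try 1, 3, 7.5 and 15 pg with transposase and count normal, deformed and dead larvae through day five. Once a dose gives healthy fish with a readable sensor signal, I can do the division, add a margin and book the pairs.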